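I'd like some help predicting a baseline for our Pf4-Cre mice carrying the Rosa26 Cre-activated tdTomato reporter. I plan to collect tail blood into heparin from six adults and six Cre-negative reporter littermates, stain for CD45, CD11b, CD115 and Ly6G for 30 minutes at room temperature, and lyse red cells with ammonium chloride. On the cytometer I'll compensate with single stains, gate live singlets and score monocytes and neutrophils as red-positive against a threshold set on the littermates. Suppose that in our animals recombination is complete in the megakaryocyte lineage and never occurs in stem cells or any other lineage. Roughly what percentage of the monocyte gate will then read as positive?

On your assumption, no monocyte makes tdTomato, so the genetic expectation is zero. Reporter cytometry, though, relies on each event's fluorescence belonging to the cell you gated. That works well for suspensions of separate cells, but your blood contains brightly red platelets that outnumber monocytes by roughly a thousandfold or more.

Activated platelets display P-selectin, which binds PSGL-1 on leukocytes, and monocytes bind them particularly well. Your preparation favours this: tail bleeding activates platelets, heparin leaves available the calcium that binding requires, and 30 minutes at room temperature gives complexes time to form. Ammonium chloride will not reliably remove them. A platelet is so small that a monocyte carrying one or a few still passes as a live singlet, yet one platelet can supply enough tdTomato to cross your threshold.

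The littermates cannot correct for this. Their monocytes carry platelets too, but those platelets are dark, so the threshold accounts only for background fluorescence. Compensation will not help because the signal is real tdTomato, and your panel has no platelet marker to reveal its source. For the reading to stay near zero, almost no monocytes could acquire a platelet, which is unlikely with this handling.

I would expect tens of percent of your monocyte gate to read positive, roughly 30 to 50% as a working guess, with wide variation between bleeds and despite no monocyte recombination. Neutrophils will probably show the same effect to a lesser degree. For a truer baseline, take free-flowing or cardiac blood straight into EDTA, keep EDTA in the buffers, process promptly and add CD41 or CD42d to exclude platelet-bearing events. The red signal should track that marker, and platelet-negative monocytes should read close to zero. Imaging sorted positives should confirm it by showing red dots on otherwise unlabelled cells.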